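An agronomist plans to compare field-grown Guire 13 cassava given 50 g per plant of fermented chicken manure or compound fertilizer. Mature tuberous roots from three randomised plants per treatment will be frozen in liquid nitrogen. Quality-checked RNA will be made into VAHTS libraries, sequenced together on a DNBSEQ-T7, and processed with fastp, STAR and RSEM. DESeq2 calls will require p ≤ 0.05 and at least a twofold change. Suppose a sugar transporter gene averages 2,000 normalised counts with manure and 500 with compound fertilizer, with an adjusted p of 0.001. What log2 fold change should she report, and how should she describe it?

Taking compound fertilizer as the reference, the ratio of mean normalised counts is 2,000/500 = 4, and log2(4) = 2. Normalisation has already allowed for sequencing depth, and counts this high carry little counting noise, so the DESeq2 estimate should be close to that value.

Three plants per treatment is a small sample, but DESeq2 includes plant-to-plant variation in its test, and the adjusted p of 0.001 also allows for testing thousands of genes. The gene comfortably meets both criteria, since 0.001 is below 0.05 and a fourfold change exceeds the twofold cutoff. The sign depends on which treatment is the reference, so she should state the direction of the comparison.

She should report a log2 fold change of about +2 for manure versus compound fertilizer. She can describe the sugar transporter gene as significantly upregulated, with about fourfold higher transcript abundance in mature tuberous roots of Guire 13 given fermented chicken manure (adjusted p = 0.001, three plants per treatment).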